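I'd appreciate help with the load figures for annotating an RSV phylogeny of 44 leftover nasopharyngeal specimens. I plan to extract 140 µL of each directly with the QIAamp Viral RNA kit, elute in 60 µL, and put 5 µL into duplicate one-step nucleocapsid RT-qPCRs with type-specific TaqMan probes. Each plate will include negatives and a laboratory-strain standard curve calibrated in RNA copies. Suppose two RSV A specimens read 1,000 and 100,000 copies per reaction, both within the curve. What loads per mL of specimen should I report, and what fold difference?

Each reaction receives 5 µL of a 60 µL eluate, or one twelfth of the RNA recovered. Multiplying by 12 therefore gives the copies recovered from 140 µL of specimen, and dividing by 0.14 gives copies per mL. The overall factor is about 85.7. Your standards are already calibrated in RNA copies, so no further conversion is needed.

PCR does count RNA from dead and defective virus, and the infectious proportion can differ between specimens. That would matter if you were claiming a difference in infectious titre or transmissibility. You are annotating a tree with RNA load, for which those molecules are a legitimate part of the measurement. Labelling the values as nucleocapsid RNA copies per mL says exactly what was measured.

Both specimens are RSV A, use the same probe and fall within the curve, so they can be compared directly. As is conventional, the calculation makes no adjustment for extraction losses, and the volume factor cancels in the ratio.

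Report the 1,000-copy specimen as **8.6 × 10⁴ RNA copies per mL** (4.93 log10) and the 100,000-copy specimen as **8.6 × 10⁶ RNA copies per mL** (6.93 log10), which is a **100-fold difference**.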